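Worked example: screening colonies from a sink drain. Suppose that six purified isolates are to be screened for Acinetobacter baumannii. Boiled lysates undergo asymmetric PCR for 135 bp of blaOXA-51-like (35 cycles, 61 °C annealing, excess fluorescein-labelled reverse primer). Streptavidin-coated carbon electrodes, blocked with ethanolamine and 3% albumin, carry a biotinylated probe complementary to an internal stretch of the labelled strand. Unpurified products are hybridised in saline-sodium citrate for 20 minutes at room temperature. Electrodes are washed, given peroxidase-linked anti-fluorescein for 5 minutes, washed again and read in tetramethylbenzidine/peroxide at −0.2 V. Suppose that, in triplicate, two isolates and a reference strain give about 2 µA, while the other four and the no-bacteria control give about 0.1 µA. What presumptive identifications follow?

Let's walk along the bench and ask what else could make current. The unpurified PCR brings leftover fluorescein primer and perhaps stray products, and room-temperature saline-sodium citrate is a forgiving hybridisation condition. Could labelled DNA simply stick? The primer has no biotin for streptavidin to capture, and the probe recognises an internal sequence, so primers and their dimers have nothing substantial to pair with. Albumin and ethanolamine cover exposed surface and reactive groups. The no-bacteria control contains the same excess primer and meets the same antibody and substrate, so all of these together contribute only about 0.1 µA.

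That control lacks bacterial DNA, so we should consider wrong amplicons separately. One would have to amplify efficiently at 61 °C, match enough of the probe to survive washing, and give twenty times background, equalling the reference. That is unlikely for unrelated DNA, and four isolates show that lysate does not generally raise the signal. The realistic exception is another Acinetobacter that has acquired blaOXA-51-like, which is uncommon and is one reason we say presumptive.

What about the lysate acting on the readout? Bacterial catalases and peroxidases could react with peroxide, but boiling and thermal cycling largely destroy them, and two rounds of washing remove soluble residues, along with salts and PCR additives, before substrate arrives. At −0.2 V we reduce the tetramethylbenzidine oxidised by bound peroxidase, and any direct peroxide or oxygen current is already included in the blank. The reference confirms that the probe, label and enzyme survive the whole procedure.

We therefore call the two isolates at about 2 µA presumptive A. baumannii, positive for blaOXA-51-like. The other four have no detectable target and are presumptively not A. baumannii. MALDI-TOF or rpoB sequencing can confirm the species, and carbapenem resistance would need separate susceptibility testing.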